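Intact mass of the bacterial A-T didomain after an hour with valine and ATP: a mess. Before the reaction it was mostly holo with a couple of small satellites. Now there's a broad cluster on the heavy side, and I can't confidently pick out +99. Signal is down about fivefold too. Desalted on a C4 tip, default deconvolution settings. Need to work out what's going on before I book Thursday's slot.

This is most likely adduction and ion suppression from ATP, magnesium and buffer salts that survived the C4 tip. That explains both the heavy cluster and the lost signal, so loading may well have worked.

- Clean up more thoroughly. Ideally, use online C4 LC-MS with 0.1% formic acid, diverting the salt front to waste. Otherwise, use a spin desalting column before the tip and wash five to ten times. Keep samples cold and mildly acidic to preserve the thioester.
- Inspect the raw charge states. Spacings of 22 or 38 Da suggest metal adducts, and about 507 suggests ATP. Deconvolute only the clean charge states over a narrow mass range.
- Run a control with ATP but no valine. The same cluster there confirms adducts. This also matters because phosphate or sulfate adds 98 Da, easily mistaken for your +99.
- If the signal stays low after cleanup, spin the reaction and check the supernatant on a gel for protein loss. Try 1 mM ATP for 10 to 15 minutes.

I'd book Thursday and bring untreated protein, the control and a fresh reaction. If the intact mass remains ambiguous, use phosphopantetheine ejection, where valine loading shifts m/z 261.1 to 360.2.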